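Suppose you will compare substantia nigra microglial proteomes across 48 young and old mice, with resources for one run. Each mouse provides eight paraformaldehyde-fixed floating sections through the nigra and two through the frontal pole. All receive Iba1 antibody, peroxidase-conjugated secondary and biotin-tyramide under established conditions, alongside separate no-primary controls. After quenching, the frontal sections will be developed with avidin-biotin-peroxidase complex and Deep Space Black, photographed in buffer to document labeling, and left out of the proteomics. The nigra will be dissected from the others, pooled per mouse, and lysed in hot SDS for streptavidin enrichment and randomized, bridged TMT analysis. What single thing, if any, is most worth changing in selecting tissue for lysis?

With only one run, my first concern is whether anything done to the tissue before lysis could prevent capture. Avidin-biotin-peroxidase complex would occupy the deposited biotin, and the chromogen would leave an insoluble precipitate that could hinder extraction. I would not count on hot SDS to undo both. But only the frontal sections are developed, and they are excluded, so the nigral biotin remains available.

That leaves me dissecting nigra without a visible stain. The cerebral peduncle and medial lemniscus provide landmarks in unstained sections, and Iba1 development would hardly give a precise boundary anyway. Pooling eight sections should also dampen small errors in individual cuts while keeping the mouse as the unit of replication.

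I next wonder whether the frontal pole is an adequate witness for labeling. It cannot tell me about nigral microglial density or morphology, but its job is to show that the antibody and tyramide reactions worked in each animal's tissue. It shares the fixation and labeling steps, and the conditions are established. Diverting a nigral section would cost about an eighth of a small sample for little extra assurance.

Could that sample be too small? Microglia are a minority of nigral cells, so input will be modest, but tyramide amplification, pooling and TMT multiplexing all work in its favor. Adding surrounding midbrain or frontal tissue would raise yield at the expense of the regional question. Endogenous biotinylated proteins and nonspecific binding could differ with age, but the separate no-primary controls address that background, and choosing different sections would not remove it. Fixation crosslinks are already addressed by the hot SDS extraction.

I find no remaining risk in tissue selection that warrants a change. I would lyse the undeveloped nigra, pooled per mouse, and leave the developed frontal sections out, as planned.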